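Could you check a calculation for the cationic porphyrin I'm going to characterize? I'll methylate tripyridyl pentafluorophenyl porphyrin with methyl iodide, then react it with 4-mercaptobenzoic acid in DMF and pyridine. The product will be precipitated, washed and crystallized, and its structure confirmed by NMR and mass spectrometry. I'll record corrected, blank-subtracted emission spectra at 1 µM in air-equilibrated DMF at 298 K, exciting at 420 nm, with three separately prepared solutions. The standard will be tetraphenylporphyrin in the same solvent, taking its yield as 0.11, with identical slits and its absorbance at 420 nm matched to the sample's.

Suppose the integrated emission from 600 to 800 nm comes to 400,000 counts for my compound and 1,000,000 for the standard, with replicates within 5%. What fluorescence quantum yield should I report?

Let's put up the relation first. We multiply the standard's yield by the ratio of integrated emissions, by the inverse ratio of the fractions of light absorbed, and by the squared refractive index ratio. With matched absorbance and the same solvent, the last two factors are one, leaving 0.11 × 400,000/1,000,000.

Now, could some of those counts come from a synthetic impurity? Three solutions from one batch wouldn't reveal it, so let's size it. To supply a tenth of our signal, a contaminant with a yield near 0.1 would have to absorb about 4% of the light taken up at 420 nm. Pyridine, mercaptobenzoic acid and methyl iodide don't absorb appreciably there or emit in the red. Only another porphyrin is a credible candidate, and after crystallization and a clean NMR spectrum we would expect a few percent at most, with a broadly similar yield. That would barely move the result. An excitation spectrum matching the absorption spectrum would be a quick confirmation.

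Next we have the iodide counterions, which can quench fluorescence. At about 3 µM, with a diffusion-limited rate of roughly 10^10 per molar per second and a lifetime of at most about 10 ns, we lose around 0.03%. Ion pairing should also be slight at this dilution in DMF.

Finally, a Soret band at 1 µM could give an absorbance of roughly 0.1 to 0.3, so the excitation beam is attenuated across the cuvette. Because we matched absorbances, that cancels, and the weak Q bands reabsorb very little emission.

So we report a fluorescence quantum yield of 0.044, in air-equilibrated DMF at 298 K with excitation at 420 nm, relative to tetraphenylporphyrin taken as 0.11. The replicate spread corresponds to about ±0.002, and any uncertainty in the standard's value carries over proportionally.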